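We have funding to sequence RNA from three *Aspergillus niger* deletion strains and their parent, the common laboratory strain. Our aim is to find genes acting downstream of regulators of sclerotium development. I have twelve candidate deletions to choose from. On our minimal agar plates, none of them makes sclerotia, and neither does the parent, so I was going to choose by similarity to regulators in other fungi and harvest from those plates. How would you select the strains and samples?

First find out which deletions affect sclerotia. Your parent is not making any, so these plates cannot reveal a loss, and their RNA may miss the developmental programme altogether.

Spread 25–100 conidia of each strain per 9 cm plate of malt extract agar containing 1% (v/v) Triton X-100. The parent should form plentiful sclerotia after six days at 30°C. Supplementing your minimal agar will fail, as will complete medium. Count sclerotia per well-separated colony on day 6, and recheck on day 14 for delays. Run this about three times, always with the parent on the same batch. Choose mutants that differ consistently from a responding parent while growing adequately on Triton, since detergent sensitivity can resemble a developmental defect.

Then harvest colony margins from those mutants and the parent at matched times, on malt extract agar with and without Triton. Test for genes whose response to Triton depends on genotype. The induction mechanism is unknown, and some changes may reflect detergent stress, so describe the hits as candidates for involvement in Triton-induced sclerotium formation.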